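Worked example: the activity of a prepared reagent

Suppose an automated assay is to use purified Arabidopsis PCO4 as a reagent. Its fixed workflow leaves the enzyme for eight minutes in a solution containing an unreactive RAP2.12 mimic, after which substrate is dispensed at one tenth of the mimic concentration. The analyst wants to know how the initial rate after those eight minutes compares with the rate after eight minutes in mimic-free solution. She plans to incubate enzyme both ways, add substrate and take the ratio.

Rate ratios of this kind come from holding two portions of enzyme for the same time, one with an additive and one with vehicle, and then starting both with substrate. For PCO4 and RAP2.12 mimics in tenfold excess, the treated portion runs several times faster.

That causes trouble in an inhibitor screen, where the ratio is taken as a property of the peptide. The enhancement is much smaller or absent when mimic and substrate arrive together, and a held control cannot tell activation from protection against activity loss. A screener therefore needs both orders of addition and freshly diluted enzyme.

Here, however, the eight-minute exposure is itself the subject. Whether the mimic makes the enzyme more active or preserves activity that would otherwise fade, the ratio describes what this workflow delivers. The analyst's plan is correct, and she can carry it out as follows.

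1. Prepare one enzyme mix, including iron and ascorbate, at the concentrations used in the workflow.
2. Divide it, adding mimic to one portion and an equal volume of vehicle to the other.
3. Hold each for exactly eight minutes at the working temperature, staggering the starts if necessary.
4. Start each reaction with the same substrate mix.
5. Measure product at several early times and fit a slope to the linear part of each curve.
6. Divide the slope with mimic by the slope with vehicle.
7. Repeat with independently prepared mixes, and calculate the mean ratio and its spread.

She should sample early enough to catch the linear phase of the faster reaction. She then reports the ratio as the effect of including mimic in the eight-minute workflow, and uses the measured rate to set the instrument's reading time.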